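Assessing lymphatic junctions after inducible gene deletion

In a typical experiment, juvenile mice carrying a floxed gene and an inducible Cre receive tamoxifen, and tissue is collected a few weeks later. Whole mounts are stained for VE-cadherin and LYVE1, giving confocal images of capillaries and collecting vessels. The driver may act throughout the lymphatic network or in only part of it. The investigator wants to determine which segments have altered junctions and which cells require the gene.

Looking only where Cre is active can miss part of the phenotype. Capillaries depend on the collectors they empty into, and severe collector damage can disorganize buttons in untargeted capillaries within two weeks, without any added challenge. Proceed as follows.

1. Map recombination with a reporter, using the same tissue and induction age as the experiment.

2. Record whether each segment loses the gene and whether it drains into a damaged vessel. Compare it with the matching segment in tamoxifen-treated control littermates. This choice matters most, because using a mutant's spared capillaries as the baseline may define injured buttons as normal.

3. Identify segments by blind ends, valves and network position. Markers alone can mislead, since mutant collectors may acquire LYVE1.

4. Classify collector junctions as linear, thick or reticular, jagged, or discontinuous, and calculate each category's fraction per mouse. Capillary junctions are normally discontinuous, so assess their length, spacing and orientation against control ranges instead.

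5. Test cell autonomy with a driver that damages collectors but spares capillaries. Pdgfb-CreERT2 offers this targeting in ears induced at three weeks, although it also targets blood vessels. If buttons still deteriorate, pan-lymphatic deletion cannot establish a local requirement. One remains possible, but demonstrating it takes capillary-restricted or sparse deletion with healthy collectors. If buttons stay normal, the indirect route becomes less likely.

6. Check any indirect explanation by confirming that the abnormal capillaries are unrecombined, that collector damage appears first, and that tracer drainage is impaired.

The evidence for this effect is limited to images of juvenile ear skin after Efnb2 deletion. Expect irregular, disrupted staining, as conversion to orderly zippers has not been shown. The fraction of junctions affected is unknown, and impaired flow is a plausible but unmeasured cause. With adult induction or milder collector defects, establish the outcome and timing yourself.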